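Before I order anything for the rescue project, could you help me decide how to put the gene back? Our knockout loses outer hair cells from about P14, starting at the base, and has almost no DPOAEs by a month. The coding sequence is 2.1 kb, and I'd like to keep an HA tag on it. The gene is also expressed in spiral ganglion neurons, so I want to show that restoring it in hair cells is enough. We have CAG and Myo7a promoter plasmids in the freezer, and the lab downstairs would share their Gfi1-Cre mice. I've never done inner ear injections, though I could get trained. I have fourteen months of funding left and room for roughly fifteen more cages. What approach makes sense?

I'd use neonatal AAV with a hair cell promoter. Making a transgenic and crossing it onto the knockout would consume most of your time and cages, while injection at P1 gives expression well before P14.

I'd skip both freezer promoters. CAG can express in neurons, undermining your claim. The standard Myo7a promoter follows an isoform that is abundant in inner hair cells but scarce in basal outer hair cells, the ones you lose first, and its outer hair cell expression from AAV is inconsistent.

1. Order a Myo15 promoter driving your HA-tagged cDNA, which fits in one AAV, plus a matching GFP control. AAV9-PHP.B transduces neonatal outer hair cells well.
2. Train with dye during production, aiming for 1 µl through the round window or posterior canal. Request about 10^13 genomes/ml.
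3. By month four, pilot six to eight pups and stain for HA at P10 to P14. Score inner and outer hair cells separately in each turn, since this promoter needs checking too. You want most basal outer hair cells positive and the ganglion negative.
4. Treat about ten knockouts per vector, alongside wild-type littermates. Measure DPOAEs, ABRs and hair cell survival at one and three months. Include ABR wave I, since DPOAEs won't reveal a remaining neuronal defect.

Use separate animals as controls, because virus can reach the opposite ear.

If expression is too weak, fall back on a Cre-dependent CAG vector with Gfi1-Cre. That takes two generations of breeding, so start a cage now, and include Cre-only controls because the line has its own progressive hearing loss.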